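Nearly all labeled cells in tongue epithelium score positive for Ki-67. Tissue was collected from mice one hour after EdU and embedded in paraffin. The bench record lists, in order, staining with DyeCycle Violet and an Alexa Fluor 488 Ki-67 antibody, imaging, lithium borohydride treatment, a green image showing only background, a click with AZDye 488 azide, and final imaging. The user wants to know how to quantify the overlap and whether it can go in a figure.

A fluorescence image can contain signal only from labels that were on the section when it was taken. EdU clicked with AZDye 488 withstands repeated borohydride treatment, so it causes false double positives when a nuclear marker is imaged in green after the click.

In this record, Ki-67 was imaged before the click, when the incorporated EdU carried no dye. The blank image then showed that the antibody signal had cleared before EdU was detected. Each green image thus represents a single label. Earlier borohydride exposure does not noticeably hinder the click either, so the existing images can be analyzed in the ordinary way.

1. Register the Ki-67 and EdU images using DyeCycle Violet, which remains visible in both rounds.
2. Segment nuclei on the DNA image and restrict the analysis to epithelium. Correct any merged outlines in the crowded basal layer.
3. Measure each nucleus in both rounds and subtract local background. Take Ki-67 from the first green image and EdU from the final one.
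4. Apply your usual positivity threshold for each label, keeping the rule the same across animals.
5. Divide the number of nuclei positive for both labels by the number positive for EdU.
6. Calculate that fraction for each mouse, and report the mean and spread across mice. Give the staining order in the methods.

Interpretation: High overlap is biologically reasonable. Cells that were copying their DNA an hour before collection should nearly all still be in the cycle, where Ki-67 is expressed. Ki-67-positive nuclei without EdU are also expected, because a brief pulse misses cycling cells outside S phase.

Action: Use the result in the figure. There is no need to restain, change channels or correct for carryover.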